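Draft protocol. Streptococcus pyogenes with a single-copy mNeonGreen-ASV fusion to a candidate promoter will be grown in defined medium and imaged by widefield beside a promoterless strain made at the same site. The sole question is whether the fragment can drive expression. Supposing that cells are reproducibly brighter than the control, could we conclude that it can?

Comments. A destabilized protein is being sought in single cells, where a tag can suppress the signal far more than expected. In S. pyogenes, ASV makes single-copy mNeonGreen nearly invisible, for reasons unknown. Imaging shutdown therefore calls for LDD, which remains visible and roughly halves within three hours of a translation block.

ASV may well dim these cells too. But dimming can only conceal expression, and cannot lift cells above the control. The supposed result would answer your question with a yes, so no change of tag is needed.

1. Image both strains with identical settings.
2. Compare background-subtracted intensities across independent cultures.
3. Report a consistent excess as evidence that the fragment drives expression.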